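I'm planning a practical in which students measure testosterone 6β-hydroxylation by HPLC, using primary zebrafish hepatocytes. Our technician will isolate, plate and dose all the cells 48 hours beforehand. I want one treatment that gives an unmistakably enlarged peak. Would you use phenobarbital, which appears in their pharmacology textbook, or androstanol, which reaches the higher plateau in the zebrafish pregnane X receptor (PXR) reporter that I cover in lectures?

Most instructors would fear that beginners will ruin the primary cultures, but your technician is doing all the culture work. The weaker link is that the case for one compound comes from different cells than the class will use. An engineered test cell shows what a receptor does at the exposure that cell allows. A cell that breaks the compound down may give the receptor much less to work with over two days.

Androstanol is a steroid, and processing steroids is ordinary work for a hepatocyte. Whether that explains its modest performance hasn't been tested, but choosing it from the lecture slide would probably leave your students with the smaller peak, and less margin for their pipetting errors.

Use phenobarbital. In zebrafish hepatocytes the PXR reporter tells you roughly what concentration will induce, but it can put the maxima in the wrong order. Expect phenobarbital to give about double the activity that androstanol does. The textbook may attribute its action to the constitutive androstane receptor, which fish lack, yet it works in these cells at concentrations that activate PXR.

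The dose has to be high. The half-maximal concentration is around 0.9 mM, so 100 μM would show the class very little. Ask your technician to rehearse with vehicle and 1, 2 and 3 mM for 48 hours, checking viability, and to use the highest dose that is well tolerated. Have the students integrate the 6β peak alone.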